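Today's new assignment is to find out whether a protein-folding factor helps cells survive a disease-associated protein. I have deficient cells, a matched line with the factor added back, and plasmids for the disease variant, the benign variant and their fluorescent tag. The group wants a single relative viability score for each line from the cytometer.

What should I divide by? Cells that fold proteins poorly might die from the benign variant or even the tag. Using either as my baseline would cancel that death and could erase the benefit of adding the factor back. I will therefore give each line wells with transfection reagent alone and divide all three constructs' live fractions by that value. I cannot assume the controls are toxic either, but this will tell me. Only if the tag comes out near one in both lines will I score against it. Otherwise, I will report reagent-based scores, controls included.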